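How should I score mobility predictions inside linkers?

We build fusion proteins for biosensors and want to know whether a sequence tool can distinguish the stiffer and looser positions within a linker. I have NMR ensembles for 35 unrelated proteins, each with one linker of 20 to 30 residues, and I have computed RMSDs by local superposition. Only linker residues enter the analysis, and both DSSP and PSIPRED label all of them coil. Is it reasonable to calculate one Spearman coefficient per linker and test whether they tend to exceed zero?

Your residues all belong to one structural class, so yes, that is reasonable. Testing against zero becomes too generous when a profile also includes helices or strands. Those are usually less variable than coil, and any tool that spots them gets a head start. One then needs a paired comparison against predicted secondary structure, scored with coil highest and helix lowest. Within your linkers that score is flat, and there is no head start to remove.

Carry on with your plan. Make sure larger outputs mean more mobility, using 1−S² if the tool returns order parameters. Compute each linker's coefficient with tied ranks averaged, show the distribution and its median, and apply a Wilcoxon signed-rank test to the 35 values. Keep the linkers separate, as you propose, since pooling would mix differences between proteins into your answer.

Word the conclusion as being about ensemble variability within linkers. These segments often have few restraints, so a wide bundle of models does not by itself show how far or how fast they move.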